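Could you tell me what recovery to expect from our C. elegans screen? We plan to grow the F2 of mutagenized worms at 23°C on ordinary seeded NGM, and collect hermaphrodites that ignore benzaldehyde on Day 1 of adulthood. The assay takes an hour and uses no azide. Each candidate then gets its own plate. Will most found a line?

Harm from the anaesthetic is the usual fear, but you aren't using one.

You do depend on the tested individuals becoming parents, and such schemes lose candidates whenever testing comes after fertility has faded. In hermaphrodites picked around Day 4, self-sperm are largely gone. Those animals need young males, and give more offspring still if they have had a one-day pulse of the DNA synthesis inhibitor FUdR at the onset of adulthood, for reasons unknown.

Yours, however, are picked on Day 1, with most of their sperm unspent. Expect most to found lines, apart from the sick or sterile animals that any mutagenesis produces. Plate them singly and let them self-fertilize, with no males and no pulse.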